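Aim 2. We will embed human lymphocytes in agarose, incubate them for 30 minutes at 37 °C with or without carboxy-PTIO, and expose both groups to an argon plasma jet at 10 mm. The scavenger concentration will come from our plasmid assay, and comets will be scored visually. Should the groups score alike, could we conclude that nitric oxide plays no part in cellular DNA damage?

Review. This aim carries a protective reagent from a purified system into a living one. Cells have metabolism, membranes and nucleases, so an additive has new ways to cause the very injury it should prevent. Here, breaks caused by the scavenger could replace those it spares, and you would dismiss nitric oxide wrongly.

Carboxy-PTIO can protect plasmid almost completely, yet alone give about 60% comet damage in lymphocytes incubated as you propose. It appears harmless in some other cells and assays, so please check yours. Add unexposed slides with scavenger, solvent, buffer and a positive control, matching the embedding, time and temperature. If the scavenger exceeds buffer beyond replicate variation, reduce the dose and confirm that it still protects plasmid, or replace it. Without a clean scavenger-only baseline, equal scores leave nitric oxide's role undetermined.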